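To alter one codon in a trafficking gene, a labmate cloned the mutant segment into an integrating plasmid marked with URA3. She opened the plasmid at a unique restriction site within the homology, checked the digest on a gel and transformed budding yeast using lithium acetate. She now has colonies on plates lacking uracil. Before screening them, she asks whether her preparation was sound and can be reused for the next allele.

A count of selected colonies reflects both how much DNA survives delivery and how readily it then integrates. Cutting beforehand can therefore hurt in some systems. In electroporated human fibrosarcoma cells with an uncut chromosome, it can lower colony yield and targeting, possibly through degradation, and cleaving a circular donor inside the cell is the better starting point.

Her cells are budding yeast, where that penalty is not a concern. A plasmid opened within its homology integrates far more efficiently than the circle, and its ends direct it to the matching locus. Her digest was the right preparation, and she needs neither a nuclease plasmid nor extra cells.

She should streak several transformants to single colonies, check both junctions by PCR and confirm that the mutation is present. Integration creates a duplication, so she should next grow the cells without selection and plate them on 5-FOA to recover those that have lost the backbone. Excision can leave either allele, so she must sequence several. The same procedure will suit her next construct.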